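A dosing vehicle is meant to carry a drug into an animal and do nothing more. Yet the DMSO and polyethylene glycol used for insoluble anti-infectives can reduce bacterial growth and inflammation in mice. With the controls already partly treated, a useful drug seems feeble. Any blank that imitates the effect under test can conceal it in this way.

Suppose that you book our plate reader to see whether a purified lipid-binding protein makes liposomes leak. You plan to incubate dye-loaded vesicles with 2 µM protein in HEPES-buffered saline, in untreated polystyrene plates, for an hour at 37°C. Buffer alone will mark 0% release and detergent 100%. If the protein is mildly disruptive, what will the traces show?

Your only zero puts fragile membranes through an incubation that may itself damage them, and damage peculiar to the blank gets deducted from the sample. Buffer on bare plastic could be your equivalent of the active solvent. Washed red cells can lyse in protein-free saline while added protein protects them, probably in part by coating surfaces. For your vesicles this is only a suspicion, but if it holds, the protein trace will run too close to the blank, or beneath it, and you could wrongly report no activity.

As with red cells, matching buffer is no proof that membranes are unharmed. Include 2 µM bovine serum albumin in the same buffer, and follow all wells from time zero. Albumin can itself disturb some liposomes, so run a second, unrelated inert protein too. If both agree with buffer, your blank is fine. If buffer climbs above both, take the inert protein as zero and calculate release as 100 × (test − inert)/(detergent − inert).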